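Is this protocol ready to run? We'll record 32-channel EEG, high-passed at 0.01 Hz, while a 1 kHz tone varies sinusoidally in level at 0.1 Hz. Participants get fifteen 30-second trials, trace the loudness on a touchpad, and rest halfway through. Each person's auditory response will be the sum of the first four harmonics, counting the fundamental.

You are crediting one process with a signal that two can generate, which inflates the estimate. Microbiologists meet this when they infer benzene consumption from nitrite: dilute cultures can make nitrite while the benzene sits untouched, probably by using other nutrients.

Tracing repeats with your tone, so it could similarly supply an "auditory response" where there is hardly any. On the limited evidence available, continuous rating adds harmonic peaks and scarcely alters the fundamental.

Before starting, add identical listen-only trials and make 0.1 Hz alone your outcome. Use harmonics only if they hold up in those trials, and take their values from there. Strip brief repeating responses from both conditions before computing spectra. With sound, the fundamental may then be no higher than its neighbouring bins, and you should report that without substituting harmonics.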